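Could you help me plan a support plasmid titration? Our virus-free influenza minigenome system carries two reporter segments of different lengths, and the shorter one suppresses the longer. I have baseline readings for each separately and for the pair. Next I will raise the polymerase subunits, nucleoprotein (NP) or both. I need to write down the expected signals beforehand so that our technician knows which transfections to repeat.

Do not make low signal a reason to repeat. Extra polymerase without extra NP can reduce both signals, particularly the longer reporter's, in a perfectly good transfection. Expect recovery to be most likely when all four support plasmids rise in proportion. These directions rest on limited evidence, so take your numerical ranges from a replicated pilot.

In that pilot, hold total DNA constant across baseline, added NP, added polymerase and both. Include single-reporter and paired wells throughout. Record output as each raw signal divided by its own baseline. Separately record balance as R = (long paired / short paired) / (long single / short single), using readings from one condition.

If R climbs, examine all four readings, since a collapse in the long reporter's single wells can raise it. Call it rescue only when the long reporter's raw signal rises in paired wells. Flag R as unreliable near background.

Have your technician repeat when parallel baseline wells fail, replicates disagree or a polymerase-independent control fails. The short segment cannot be that control, because it responds to the treatment.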